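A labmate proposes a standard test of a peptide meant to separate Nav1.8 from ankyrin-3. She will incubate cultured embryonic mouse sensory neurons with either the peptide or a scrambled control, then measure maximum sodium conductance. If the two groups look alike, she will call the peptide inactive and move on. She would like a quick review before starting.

That rule could throw away a working peptide. In these neurons, disrupting the anchor leaves conductance apparently normal until cAMP stimulation, after which it is roughly a third below control. She should give 30 µM lipidated peptide for 24 hours, then 250 µM 8-Br-cAMP for 30 minutes at 37°C just before recording. The scrambled group needs the same stimulation on the same day. She can then compare maximum conductance by whole-cell voltage clamp in 500 nM tetrodotoxin. Her verdict should rest on those stimulated cells.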